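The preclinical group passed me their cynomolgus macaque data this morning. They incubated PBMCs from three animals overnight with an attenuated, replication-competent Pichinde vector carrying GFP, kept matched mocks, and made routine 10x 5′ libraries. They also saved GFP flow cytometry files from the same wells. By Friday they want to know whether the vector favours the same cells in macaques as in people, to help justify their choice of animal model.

My first worry is that arenavirus RNA has no poly(A) tail and these libraries were primed with oligo-dT. But asking for a rerun with viral primers would be premature. The unmodified 5′ kit detects Pichinde RNA well in human cells, so the first job is to give any such reads somewhere to align.

I'll append NP, GP, L, Z and GFP coding sequences to the macaque reference, each annotated as a gene. I can't assume the performance carries over between species, so one animal's exposed and mock pair will be my pilot. Any vector count makes a cell positive, provided the mock is clean and exposed lymphocytes and empty droplets show little background. Otherwise I'll raise the cutoff.

If that works, I'll process the rest and tabulate positives over totals by animal and cell type. The human pattern to compare against is about a third of monocytes after a day, with very few lymphocytes. I'll describe these cells as containing vector RNA, since counts don't prove productive infection. Only clear GFP by flow alongside scant vector reads would send me to custom primers.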